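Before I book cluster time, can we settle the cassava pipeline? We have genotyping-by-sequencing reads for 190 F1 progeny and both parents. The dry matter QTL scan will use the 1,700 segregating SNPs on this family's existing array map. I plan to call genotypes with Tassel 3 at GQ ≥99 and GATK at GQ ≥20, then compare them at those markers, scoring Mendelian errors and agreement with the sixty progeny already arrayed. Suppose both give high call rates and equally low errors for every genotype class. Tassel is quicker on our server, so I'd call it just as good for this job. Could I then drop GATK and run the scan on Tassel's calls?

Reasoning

The two quality thresholds aren't on a common scale, since the callers compute confidence differently, so the question is whether your comparison tests what the scan needs. Sixty progeny at 1,700 markers give up to about 100,000 genotype comparisons against an independent platform. That pins down an error rate near one percent tightly, even after splitting by genotype class.

My first worry would be heterozygotes called as homozygotes. With four reads, a true heterozygote shows only one allele one time in eight, and many such mistakes pass a Mendelian check. The array would expose them, though, and you're supposing equally low errors in every class. A strict threshold could also buy accuracy by discarding calls, but high call rates rule that out.

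Next I wonder about overlap, because genotyping-by-sequencing samples only a few percent of the genome at most and needn't hit array sites. But your condition is high call rates at those very markers, so if it holds, the coverage is there. GATK might find more variants elsewhere or handle difficult sites better, which would matter for discovery or building a new map. None of those sites enters this scan.

Would extra markers help anyway? On a cassava map of roughly 2,000 centimorgans, you have about one marker every one to two centimorgans, somewhat sparser for each parent. With 190 progeny, QTL intervals will usually span ten centimorgans or more, so recombination and phenotype noise will limit you well before marker density does. The sixty arrayed plants are also nearly a third of the family and carry the same parental haplotypes as the rest.

So yes, if the comparison comes out as you describe, I'm confident you can drop GATK and run the dry matter scan on Tassel's calls.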